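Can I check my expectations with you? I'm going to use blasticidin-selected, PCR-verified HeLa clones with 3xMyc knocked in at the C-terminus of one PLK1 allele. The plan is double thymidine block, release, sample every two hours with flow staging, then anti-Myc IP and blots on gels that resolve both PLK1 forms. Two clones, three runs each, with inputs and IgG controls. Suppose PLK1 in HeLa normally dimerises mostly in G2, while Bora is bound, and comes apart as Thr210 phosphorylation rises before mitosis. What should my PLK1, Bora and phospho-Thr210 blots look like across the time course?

With only one allele tagged, your inputs will show a PLK1 doublet, with the Myc form roughly 4 to 5 kDa above the native 68 kDa band. Untagged PLK1 in the Myc IP is your dimer readout.

The tag sits near the polo-box domain, so could it distort the timing? It would have to shift events appreciably against two-hour sampling. That's unlikely with a small tag at endogenous expression alongside untagged PLK1, and you're staging both clones by flow, so a progression delay would be visible and wouldn't misassign the phases.

Expect total PLK1 to rise from S phase into mitosis, so divide the untagged IP band by the tagged one. That ratio should start low, peak in G2, roughly six to eight hours after release, and fall approaching mitosis. Co-precipitated Bora should follow it, then fade as Bora is phosphorylated and degraded. Phospho-Thr210 should climb as the untagged band drops, peak around mitosis at roughly ten hours, and decline on exit. The IgG lanes should stay essentially blank for all three.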